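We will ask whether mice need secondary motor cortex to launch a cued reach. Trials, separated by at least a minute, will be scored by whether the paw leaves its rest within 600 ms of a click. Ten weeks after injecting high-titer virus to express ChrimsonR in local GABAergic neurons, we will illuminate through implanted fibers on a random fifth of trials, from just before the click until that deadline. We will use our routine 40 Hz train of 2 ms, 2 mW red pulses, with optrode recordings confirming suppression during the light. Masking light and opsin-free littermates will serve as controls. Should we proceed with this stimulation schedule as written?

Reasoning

Will each pulse produce enough inhibition? ChrimsonR can follow 40 Hz reasonably well, and its current outlasts a 2 ms pulse. Synaptic inhibition then helps bridge the 23 ms gap. Could strong expression push the interneurons into depolarisation block, or could their output fade? That is possible with sustained drive. But these pulses are brief, the train lasts little more than 600 ms, and the optrode checks the net suppression directly.

Where else does the light go? Some becomes heat. The duty cycle is 8 percent, so average power is only 0.16 mW. I expect negligible warming. Some red light may reach the retina and act as a cue. The masking light and opsin-free littermates address that.

What happens when the light stops? Cortex may rebound, and that could launch a late reach. Would it enter the score? No, because the light stays on until the deadline. A paw lift after that is already a failure. Could it affect the next trial? At least a minute passes, and only a random fifth of trials are lit. That leaves ample time for the opsin and chloride gradients to recover.

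Could ten weeks of high expression have harmed the circuit? It could, but lit and unlit trials share the same tissue. Any lasting damage would be present in both, and a large deficit would show against the littermates. What about effects on connected regions? Those accompany any acute silencing. They mean the result speaks to whether this area's activity is needed at that moment for a timely launch, which is the question being scored.

I find no risk here that justifies changing the design, and I am fairly confident of that. I would proceed with the stimulation schedule as written.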